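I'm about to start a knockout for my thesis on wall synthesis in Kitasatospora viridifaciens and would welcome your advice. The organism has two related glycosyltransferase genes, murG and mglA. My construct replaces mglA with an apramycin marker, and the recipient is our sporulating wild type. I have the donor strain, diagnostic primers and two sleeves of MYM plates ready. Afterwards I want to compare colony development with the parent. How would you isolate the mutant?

Use the MYM plates you have. Recovery medium becomes a concern when murG is removed from walled cells and MglA must take over. That mutant can fail to appear on MYM despite growing well there later, so it is selected on high-sucrose LPMA first. You are removing mglA from the wild type, which leaves the usual enzyme, MurG, in place. This deletion is readily obtained on MYM, and sucrose would only add osmotic stress and wall-deficient cells.

1. Conjugate as usual at 30°C, and overlay after about 20 hours with 50 µg/mL apramycin plus nalidixic acid to remove the donor.
2. Pick exconjugants after about a week and restreak them on MYM.
3. Screen for colonies that keep apramycin resistance but have lost the backbone marker.
4. Check both junctions by PCR, and use a sensitive internal reaction to exclude surviving mglA copies, since hyphae contain many chromosomes.
5. Grow several independent mutants beside the parent on MYM, and compare aerial growth and sporulation after about seven days.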